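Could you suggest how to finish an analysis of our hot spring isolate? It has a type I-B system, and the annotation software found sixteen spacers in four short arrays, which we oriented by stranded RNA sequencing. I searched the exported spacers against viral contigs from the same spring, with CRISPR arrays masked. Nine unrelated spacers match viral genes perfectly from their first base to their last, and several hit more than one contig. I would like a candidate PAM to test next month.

Take the flanks directly from the hit coordinates you already have, about ten bases on either side, on the strand that reads the same as the spacer.

With arrays this short, I would normally worry that the software had left a piece of repeat attached to each spacer. That piece would generally fail to match the virus, producing a cluster of mismatches at one end and possibly covering the PAM. Your nine unrelated spacers match viral genes through both ends, which shows that they carry no such piece. There is no reason to redraw the boundaries.

Continue with the standard analysis:

1. Merge duplicate target regions so that an abundant virus does not dominate.
2. Plot base frequencies separately for the upstream and downstream flanks.
3. Look for a short motif immediately 5′ of the protospacer, as expected for type I-B, and count how many of the nine spacers support it.
4. Test the candidate by comparing transformation with plasmids carrying a protospacer beside either that motif or an altered one.

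Nine spacers may miss tolerated variants, so keep the consensus provisional.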